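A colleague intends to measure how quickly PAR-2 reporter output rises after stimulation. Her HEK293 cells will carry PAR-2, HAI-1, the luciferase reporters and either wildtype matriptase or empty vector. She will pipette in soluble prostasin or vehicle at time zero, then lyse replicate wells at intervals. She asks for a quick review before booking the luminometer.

The stimulus suits this experiment. Soluble prostasin misleads in HEK293 reporter cells when the construct is zymogen-locked R614Q matriptase, which fails to respond to it despite signaling with coexpressed active, membrane-anchored prostasin and HAI-1. Her only matriptase construct is wildtype, and wildtype does respond to the soluble protein. She also needs a defined starting time, which cotransfecting prostasin would take away. The vehicle and empty-vector wells provide the right backgrounds for each interval. She should book the instrument and run the time course as written.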